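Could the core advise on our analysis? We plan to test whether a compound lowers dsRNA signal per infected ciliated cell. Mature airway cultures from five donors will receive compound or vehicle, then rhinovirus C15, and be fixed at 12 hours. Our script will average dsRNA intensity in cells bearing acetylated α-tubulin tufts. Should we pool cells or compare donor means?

The script needs attention first, because it filters cells on a trait that may depend on how badly they are affected. Such filters trim away the severe end of a response. In mice with synuclein deposits, requiring the usual phosphorylation marker understates cell death, since unmarked deposits often sit in dying cells, for reasons unknown.

Your tuft requirement could do likewise. If the vehicle group loses more heavily infected cells from its average, a useful compound will look weaker than it is.

Twelve hours into rhinovirus C infection, ciliated cells can have lost apical tubulin while still expressing the lineage transcription factor FOXJ1. Add that stain, set thresholds on each donor's mock culture, and average dsRNA over infected FOXJ1-positive cells regardless of tufts. Report tuft retention as a second outcome, since the compound may change it.

Not every lab sees this loss, so check the tuftless share of FOXJ1-positive cells in both arms against mocks, and confirm that tufted infected cells retain FOXJ1. Then compare compound with vehicle as five pairs of donor means, each calculated from the FOXJ1-defined population.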